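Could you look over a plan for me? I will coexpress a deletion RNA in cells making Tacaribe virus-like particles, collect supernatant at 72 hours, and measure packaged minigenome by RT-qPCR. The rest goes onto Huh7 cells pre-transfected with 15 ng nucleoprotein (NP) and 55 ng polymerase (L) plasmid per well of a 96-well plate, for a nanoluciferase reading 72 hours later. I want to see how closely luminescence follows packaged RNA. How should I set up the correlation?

Add untransfected targets and use their luminescence for the main correlation. Under your planned conditions, extra NP and L largely erase the signal difference caused by an inhibitory deletion RNA, although the supernatant contains less minigenome. Your plot could suggest that losing minigenome has no consequence.

Split every supernatant between untransfected and helper-supplied wells. The untransfected ones will be much dimmer, so test their range with supernatant made without deletion RNA, applied neat and at 1:3, 1:10 and 1:30. Wash after uptake and immediately read spare wells for carried-over enzyme. For background, use supernatant from producers lacking L. The final signal should fall with dilution and stand well above both controls.

If it does not, try scaling your producer helper dose to the smaller well area, then titrate to the lowest clearly readable dose. Believe a flat response with helpers only if those wells respond both to dilution and to a known inhibitory defective genome.

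If the untransfected wells pass, plot their signal against RNA copies as your result, with the helper-supplied series shown separately.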